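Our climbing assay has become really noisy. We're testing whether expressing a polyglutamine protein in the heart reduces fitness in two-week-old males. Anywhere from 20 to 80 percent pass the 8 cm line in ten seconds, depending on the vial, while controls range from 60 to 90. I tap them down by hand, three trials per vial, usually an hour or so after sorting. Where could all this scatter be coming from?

If you sort on CO2, the one-hour recovery is the likeliest cause. Climbing can stay impaired for many hours, and vials differ in how long their flies sat on the pad. Sort at least 24 hours ahead, preferably 48, keep exposure under five minutes, and transfer to test vials without anesthesia.

Hand tapping is next. Put both genotypes in one rack, drop it three times from a fixed height, and score blind from video. Use 10 to 15 males per clean, dry vial, allow 15 minutes to settle, and rest them a minute between trials. Keep the time of day, temperature and lighting constant.

Some scatter is simply sampling. With ten flies and a true pass rate of 50 percent, single trials will often land between 30 and 70. Average the three trials, treat the vial as your replicate, and use about ten vials per genotype from at least two crosses.

Your existing scores can help locate the problem. Large swings within a vial suggest tapping or sampling, while consistently poor vials suggest anesthesia or rearing. To confirm, split one cohort and compare one hour of recovery with 48.

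If only the polyglutamine flies remain variable, the phenotype may be just emerging. Retest at three and four weeks against a short-repeat control, and measure height climbed at four seconds, which is more informative than pass or fail.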